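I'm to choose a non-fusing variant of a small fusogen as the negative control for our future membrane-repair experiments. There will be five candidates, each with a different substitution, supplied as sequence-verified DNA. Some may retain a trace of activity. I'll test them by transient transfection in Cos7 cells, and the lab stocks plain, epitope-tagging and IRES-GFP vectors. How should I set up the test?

A stray mutation is the first thing anyone would fear, but the inserts will already have been sequenced.

The awkward part is that I'm selecting for a blank result. Anything added to a construct that dampens a faint activity will make a bad candidate look ideal, even while the attached marker says all is well.

With the reporter or tagging vector, I could therefore pick a variant that still fuses, and contaminate the baseline of later experiments that express it alone.

I'll use the plain vector. Leaving off the tag isn't enough, because downstream IRES-GFP can itself make a weak fusogen seem dead in green cells, for reasons still unknown. All five go in untagged and alone on their transcripts, alongside wild type and empty vector, with GFP in separate wells. I'll stain nuclei and F-actin at 18 and 48 hours, and shortlist only variants that match empty vector while wild type fuses. Tagged versions for checking expression come after that.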